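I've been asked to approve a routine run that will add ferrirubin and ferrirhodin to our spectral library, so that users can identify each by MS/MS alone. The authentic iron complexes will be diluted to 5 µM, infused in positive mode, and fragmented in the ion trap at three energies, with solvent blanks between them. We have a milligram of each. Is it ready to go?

These entries will share a precursor mass, and both will represent metal-bound ions. A library can only separate isomers whose fragments differ, and authentic material doesn't guarantee that, because the difference may appear in just one chemical form. With iron in place, these two give similar spectra. A search would rank them on small fluctuations, and users could report the wrong geometry with an excellent match score.

So I want entries for the iron-free ligands, which do differ, even though the reason is unknown. I'll treat part of each standard in water with excess 8-hydroxyquinoline for 30 minutes at 60 °C, do five chloroform extractions, and desalt the aqueous phase on C18. Then I'll acquire m/z 958.47 at energies bracketing 35%.

For desferrirubin (trans), I'll annotate the strong 828.399 as internal hydroxyornithine loss, 130.074 Da, with all three acyl groups retained. For desferrirhodin (cis), I'll annotate the dominant series of 112.052 Da acyl losses. Both iron-complex entries will carry the instruction to remove the iron and rerun before naming an isomer.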